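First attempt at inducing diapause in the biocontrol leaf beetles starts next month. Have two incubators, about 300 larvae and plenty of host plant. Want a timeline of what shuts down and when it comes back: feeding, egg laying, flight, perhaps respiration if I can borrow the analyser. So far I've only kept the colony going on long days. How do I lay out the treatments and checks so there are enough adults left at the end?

I'd run one incubator at 16 hours of light and the other at 10, both at about 22 °C. Put 200 larvae in short days and 100 in long days as early as possible, since sensitivity can begin before adulthood. Swap treatments between incubators weekly, moving the beetles with their programme.

Allowing 25% losses leaves about 150 and 75 adults. Follow 15 pairs per treatment in cups, recording leaf area eaten and eggs twice weekly, and voluntary takeoff and mass weekly. Measure respiration on those same beetles at one temperature, before diapause, during it and after recovery. At three to four weeks, dissect eight spare females per treatment. Small ovaries and abundant fat, while controls are laying, confirm diapause. If short-day females keep laying, try 18 °C.

Check flight muscles in those dissections too. Some diapausing beetles lose them, but dormant beetles can also stay able to fly and ignore tossing, light and food. If takeoff stops while the muscles look intact, try spares with something to escape from before recording flight as lost.

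Once feeding stops, finish the controls and use their incubator for chilling. Step about 100 diapausing beetles, including your pairs, down over two weeks to 5 °C in slightly damp substrate, leaving the rest warm on short days for comparison. Check moisture weekly, as drying and mould are the main killers.

Return a third to warm, long days after each of 8, 12 and 16 weeks, checking feeding and eggs daily and flight twice weekly. Even 30% winter mortality leaves over 20 per batch. Keep the main colony going separately as insurance.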